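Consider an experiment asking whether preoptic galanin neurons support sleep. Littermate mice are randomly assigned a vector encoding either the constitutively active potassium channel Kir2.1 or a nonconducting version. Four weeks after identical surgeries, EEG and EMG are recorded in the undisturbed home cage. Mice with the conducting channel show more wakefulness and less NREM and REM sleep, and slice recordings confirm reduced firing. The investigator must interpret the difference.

This pattern would be ambiguous with GluCl silencing, because ivermectin at 10 mg/kg i.p. can cause it unaided. Such work needs drug-treated controls and a validated dose, with limited evidence favoring 5 mg/kg and suggesting that 2.5 mg/kg is insufficient. Kir2.1, however, needs no activating drug, so that concern does not arise. Compare the groups directly, treating each mouse as one observation, and report differences with confidence intervals for each state in the light and dark phases. Reliable sleep loss supports the ordinary reading that these neurons help sustain sleep.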